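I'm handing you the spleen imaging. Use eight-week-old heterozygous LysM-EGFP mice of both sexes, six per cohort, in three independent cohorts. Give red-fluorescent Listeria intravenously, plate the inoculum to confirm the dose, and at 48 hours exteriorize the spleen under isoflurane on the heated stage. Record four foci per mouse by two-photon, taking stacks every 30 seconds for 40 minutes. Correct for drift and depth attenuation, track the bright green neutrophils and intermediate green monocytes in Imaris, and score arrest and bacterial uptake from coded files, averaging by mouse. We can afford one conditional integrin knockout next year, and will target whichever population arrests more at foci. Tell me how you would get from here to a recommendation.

The recommendation depends on turning green brightness into a cell identity, so I want to know what happens to that signal inside a focus. LysM-EGFP labels neutrophils, monocytes and some macrophages. Bright versus intermediate is a useful distinction in blood, but by 48 hours the spleen may contain immature neutrophils and activated monocytes with shifted expression. Damaged neutrophils can also leak EGFP and stop moving, thereby appearing to be arrested monocytes. Meanwhile, monocytes pressed against neutrophils, or engulfing them, can appear bright.

Depth correction handles optical dimming but none of these effects. Because the errors are tied to stopping and crowding, they could reverse the ranking consistently across cohorts. Flow cytometry of whole spleen would offer limited reassurance, since it loses location and tends to miss dying or tightly clustered cells.

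Other concerns seem smaller. Heterozygotes retain a functional lysozyme allele, and both populations share the same anaesthesia and surgery. Thirty-second intervals should capture cells moving roughly ten micrometres a minute. Two-photon imaging favours superficial foci and misses much of the white pulp, which limits the scope of the conclusion without invalidating the comparison.

The last step troubles me more. A cell may stop because it is feeding, trapped or dying, so the population that arrests most need not depend on the integrin.

I would therefore add two checks to the first cohort. First, I'd identify tracked cells independently with a low-dose, spectrally distinct Ly6G label, confirming that it leaves motility intact and checking penetration and monocyte identity in sections of the imaged foci. Second, I'd acutely block the candidate integrin after baseline recording, against an isotype control. I would recommend the verified population that arrests more, provided blockade reduces its arrest, and otherwise hold the knockout. I'm fairly sure brightness alone risks choosing the wrong lineage, though I can't predict how large the error would be.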